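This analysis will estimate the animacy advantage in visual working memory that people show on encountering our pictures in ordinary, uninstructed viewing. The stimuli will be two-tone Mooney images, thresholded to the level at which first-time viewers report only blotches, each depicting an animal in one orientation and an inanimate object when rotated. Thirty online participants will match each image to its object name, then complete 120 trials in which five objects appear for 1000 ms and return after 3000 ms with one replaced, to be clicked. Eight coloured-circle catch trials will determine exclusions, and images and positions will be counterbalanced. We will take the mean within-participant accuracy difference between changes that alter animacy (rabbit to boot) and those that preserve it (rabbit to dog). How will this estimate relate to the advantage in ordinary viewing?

Let's follow one picture through the procedure. Thresholding removes texture and shading, but here it also removes recognition, since newcomers see only blotches. Rotation keeps the pixels constant while changing the object, which is a useful control provided the object is seen. Then comes name matching. It looks like simple familiarisation, but once we learn what a Mooney image shows, we tend to see that object quickly and lastingly. This step supplies the very animacy we intend to measure.

Could people get there unaided? For training to be harmless, they would need to recognise the pictures about as often without it, while viewing five in one second. We chose a threshold at which they don't recognise them. Repetition might produce a few discoveries, and crude animal-like shape cues might survive, but counterbalancing the same images across categories leaves those cues little room. So trained viewers can notice that a rabbit became a boot, while untrained viewers mostly notice that one blotch became another.

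Naming also hands people verbal labels, and our 3000 ms delay gives them time to rehearse a few. A rabbit-to-boot change could then be easier because it crosses a larger semantic gap, without any improvement in visual storage. That could account for a good share of a modest effect. The coloured circles only screen for attention, and balancing positions only removes location biases, so neither undoes the training.

We should therefore expect any positive estimate to overstate the advantage in ordinary viewing, which for these pictures is probably near zero. What we measure is the benefit of an animacy change after people have been taught the identities. To estimate the uninstructed effect, we need a separate group doing the same task without naming or revealing examples, with recognition checked only afterwards.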